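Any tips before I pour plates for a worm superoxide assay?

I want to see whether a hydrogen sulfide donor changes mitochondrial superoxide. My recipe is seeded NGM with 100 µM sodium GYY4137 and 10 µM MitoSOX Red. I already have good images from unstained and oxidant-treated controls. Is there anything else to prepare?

Yes, pour separate treatment and staining plates. GYY4137 can quench MitoSOX, leaving nearly dark worms that mimic superoxide suppression, and your controls would miss it. Dose first, wash three times in M9, then stain every group without donor.

Evidence is sparse and this fix needs piloting. Start without worms, comparing vehicle, donor, and each with dye, both on seeded plates and in buffer with xanthine and xanthine oxidase. Compute (dye with donor − donor)/(dye with vehicle − vehicle). Anything below one beyond replicate noise means the reagents should stay apart.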